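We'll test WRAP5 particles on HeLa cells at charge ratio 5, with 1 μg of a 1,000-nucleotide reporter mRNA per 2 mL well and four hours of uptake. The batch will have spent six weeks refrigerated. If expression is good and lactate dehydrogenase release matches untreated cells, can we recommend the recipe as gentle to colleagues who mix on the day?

You'd be judging a new mixture by an old one, which is risky when components keep interacting. The proteins SpyCatcher and SpyTag, for example, can apparently continue coupling in storage even after boiling. WRAP5 particles seem to mellow: at 2 μg per well, fresh ones damage membranes, whereas those kept at 4 °C for 30–90 days barely do and still express well.

But ageing can only hide damage that the fresh preparation would cause, and your 1 μg dose is nontoxic to HeLa cells even when fresh.

So yes, that result would support your recommendation. Run the usual untreated and fully lysed controls, and pass on the recipe as written.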